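When does a sensible test discard a right answer? Chemists map drug binding with a light-activated analogue, accepting sites only if excess drug prevents labelling. For weak, greasy drugs, real sites can fail, possibly because both molecules fit together. Any compulsory test loses the true cases that lack its chosen property.

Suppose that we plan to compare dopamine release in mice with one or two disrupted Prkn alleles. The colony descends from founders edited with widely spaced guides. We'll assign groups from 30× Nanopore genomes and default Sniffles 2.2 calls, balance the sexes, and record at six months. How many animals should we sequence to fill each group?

That calculation assumes correct labels. Our compulsory test is a depth drop: deletions over 50 kb must fall below about 0.66 of their flanks. A heterozygous deletion, expected at 0.5, can fail through uneven coverage, like the real site that stays labelled. I'd suspect that some doubly disrupted mice would enter the single-allele group, blurring the comparison.

In human genomes, defaults can call one deletion and miss a larger one on the other allele. So before fixing numbers, pilot the genotyping, treating single calls as undetermined. Plot depth across Prkn and a few megabases either side. Rerun with `--long-del-coverage 1.5`, and check recovered deletions against depth and junction reads. Read gains from depth, since they can survive tuning and realignment uncalled. Then calculate from the verified, phased genotypes.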